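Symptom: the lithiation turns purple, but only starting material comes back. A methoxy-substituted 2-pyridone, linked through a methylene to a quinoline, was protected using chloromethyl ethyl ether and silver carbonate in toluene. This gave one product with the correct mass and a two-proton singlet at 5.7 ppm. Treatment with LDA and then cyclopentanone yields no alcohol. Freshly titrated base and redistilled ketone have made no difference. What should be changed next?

The likely cause is that the protecting group is on nitrogen. Silver salts in non-polar solvents favour oxygen with ordinary alkyl halides, but with chloromethyl ethyl ether they can give the N-isomer alone. That isomer still turns wine-purple with LDA yet can fail to add, perhaps because its anion is too stabilised. Settle the isomer before adjusting the lithiation any further.

1. Record a carbon or HSQC spectrum. The acetal methylene lies near 91 ppm on oxygen and is expected at 71–78 ppm on nitrogen. HMBC correlations from its protons to both carbons flanking nitrogen confirm the N-isomer. The mass and the 5.7 ppm singlet fit either compound.
2. If it is the N-isomer, redo the protection without silver. Dissolve a small portion of unprotected pyridone in dry DMF at about 0.3 M.
3. In a fume hood, add diisopropylethylamine (2 equivalents), then chloromethyl ethyl ether (3 equivalents), which is a volatile carcinogen. Stir for about 3 hours at room temperature.
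4. Add water, extract with ethyl acetate, and measure the crude isomer ratio by NMR. Hope for roughly 4:1 in favour of oxygen. If the ratio is poor, vary solvent polarity first, remembering that less polar solvents tend to favour nitrogen.
5. Separate on silica, starting with 9:1 hexanes/ethyl acetate, and check the carbon shift again.
6. Treat the O-ether with LDA (1.2 equivalents) in THF at −78 °C for 90 minutes, then add the ketone and allow 5 hours. Judge success by adduct formation.

If protection remains awkward, do it earlier, since an O-protected pyridone aldehyde can survive reduction, conversion to the bromide and Suzuki coupling. This guidance rests on few substrates, and N-protection may not block addition in every ring system, so verify both selectivity and reactivity on a small scale.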